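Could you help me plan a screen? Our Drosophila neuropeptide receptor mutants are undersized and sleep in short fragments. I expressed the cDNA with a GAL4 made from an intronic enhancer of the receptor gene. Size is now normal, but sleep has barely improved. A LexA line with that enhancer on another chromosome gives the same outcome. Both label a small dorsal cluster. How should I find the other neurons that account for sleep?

Hold the screen until you know how the drivers sleep. A gene's own enhancer fragment can disrupt one phenotype, hiding its rescue while another recovers completely. Your lines share that fragment, so their agreement could be one artifact occurring twice.

First, record each driver without an effector in receptor-normal flies, at the copy number used for rescue. Include background-matched flies without a driver, and score size and sleep separately. Broken sleep in both lines points to the fragment. If your rescued mutants sleep like these driver-only flies, their poor sleep cannot establish that neurons are missing.

Next, choose a sparse driver from an unrelated locus. Verify its overlap with your cluster using an endogenous receptor reporter, and check that it is harmless alone. Repeat rescue with the same cDNA, and run knockdown, leaving the intronic fragment out of every genotype. Full rescue plus fragmented sleep after knockdown supports action in that driver's cells. Check which express the receptor before crediting your cluster.

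If both original drivers sleep normally, pursue coverage, along with timing, dose, isoform and background.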